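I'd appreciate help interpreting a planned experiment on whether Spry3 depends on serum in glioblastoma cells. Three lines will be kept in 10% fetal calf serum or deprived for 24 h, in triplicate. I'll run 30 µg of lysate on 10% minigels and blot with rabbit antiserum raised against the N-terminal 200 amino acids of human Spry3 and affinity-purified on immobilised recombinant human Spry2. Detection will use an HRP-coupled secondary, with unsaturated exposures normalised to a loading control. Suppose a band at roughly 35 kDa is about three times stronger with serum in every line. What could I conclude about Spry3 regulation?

I'll follow the antibodies first, since they determine what the band means. The rabbit makes a mixture against the Spry3 N-terminal region, some recognising epitopes unique to Spry3 and some recognising features shared with other Sprouty proteins. That serum then passes over immobilised Spry2. The Spry3-specific antibodies run through and are left behind, while those that bind Spry2 are retained and eluted. In an ordinary affinity purification, that eluate is what goes on the blot. Cross-reactivity is therefore the very property for which this reagent has been selected.

Next I follow the proteins. Spry2 is commonly expressed in glioblastoma cells and runs at roughly 35 kDa, close enough to Spry3, and potentially Spry1 and Spry4, that a 10% minigel cannot establish identity. For the band to report Spry3 reliably, those relatives would have to contribute very little. I have no reason to assume that, particularly as Spry3 is generally weakly expressed.

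The serum response does not help distinguish them. Growth factors induce Spry2 through ERK signalling, and deprivation commonly lowers it, so a threefold difference in all three lines could occur with Spry3 unchanged or absent. Unsaturated exposures and loading correction would measure that difference accurately without identifying its source.

I would conclude only that a roughly 35 kDa Sprouty-like signal is higher with serum, quite plausibly from Spry2, and that Spry3 regulation remains undetermined. I would first check the purification record, because using the Spry2 column flow-through would be a sensible depletion step, and “Spry2” could also be a labelling error. If the description is correct, I would deplete the original serum on Spry2, purify the flow-through on Spry3, and test it against all four Sprouty proteins. Before attributing the response to Spry3, I would require the band to disappear with Spry3 knockdown or knockout and persist when Spry2 is removed.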